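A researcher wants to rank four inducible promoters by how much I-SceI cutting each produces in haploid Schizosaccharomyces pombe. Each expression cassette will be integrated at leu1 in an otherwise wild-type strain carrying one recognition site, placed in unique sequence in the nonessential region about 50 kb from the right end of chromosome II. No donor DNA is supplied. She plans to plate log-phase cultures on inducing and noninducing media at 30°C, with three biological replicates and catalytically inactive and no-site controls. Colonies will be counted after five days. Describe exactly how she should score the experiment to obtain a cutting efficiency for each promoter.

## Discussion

The usual score would be one minus the ratio of induced to uninduced colonies, on the assumption that a haploid cell dies unless it mutates the repeatedly cut site. With no donor, and with sister chromatids both cut, that is reasonable for a break among essential genes.

Could cells here be cut efficiently and still form colonies? Everything beyond this site is dispensable, so losing the fragment need not kill them. They only need to stabilize the end before resection reaches essential genes. Telomere addition or recombination with the subtelomeric repeats shared among chromosome ends could do that, and unique sequence at the site does not exclude either. Healing would also remove the site and end the cutting. I cannot predict the rescue frequency, but I think there is a substantial risk that even a strong promoter gives nearly normal counts. The inactive and no-site controls would not reveal that cutting had occurred.

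She should therefore score loss of the site, with two changes. First, she should genotype colonies regardless of size, say 96 per condition and replicate, by PCR across the site with an internal control amplicon, followed by I-SceI digestion. Missing or uncuttable products count as altered. Second, because five days of induction could saturate all four promoters, she should induce for matched, timed intervals and then plate on noninducing medium.

For each replicate, let S be induced divided by uninduced plating efficiency, normalized to the same ratio for the inactive enzyme. Let F be the fraction of induced colonies retaining an intact site, and F0 that fraction without induction. Cutting efficiency is then 1 − (S × F/F0), which counts both killed cells and altered survivors. She should rank promoters by the mean of three replicates at an unsaturated interval, reporting 1 − F0 as leakiness. These are minimum estimates, since precise repair is invisible, but I would trust them well above survival alone.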